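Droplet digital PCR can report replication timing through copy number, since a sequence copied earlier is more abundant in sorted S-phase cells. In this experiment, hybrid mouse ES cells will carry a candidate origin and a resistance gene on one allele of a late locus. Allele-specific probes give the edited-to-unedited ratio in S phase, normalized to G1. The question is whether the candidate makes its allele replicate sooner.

The ratio reflects natural allelic differences, the candidate and the marker. Dividing by the parental ratio removes only the first, so isolating the candidate requires a marker that contributes nothing. Mouse PGK, the customary promoter, can advance replication itself and inflate the ratio. It follows that you should use sequence-confirmed human PGK, which usually does not. Keep its transcript short, terminated and directed away from long genes, because long transcripts can undo that advantage. Neutrality is not guaranteed at every site, so verify that marker-only cells give a parent-corrected ratio near one.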